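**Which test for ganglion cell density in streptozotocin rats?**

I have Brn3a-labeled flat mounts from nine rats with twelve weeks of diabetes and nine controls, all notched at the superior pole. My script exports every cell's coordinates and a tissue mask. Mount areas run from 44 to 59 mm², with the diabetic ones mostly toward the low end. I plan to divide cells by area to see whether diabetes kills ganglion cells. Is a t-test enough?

**Best answer**

Ganglion cells are several times more crowded in the central and mid-peripheral rat retina than at the rim, and the rim is what gets lost in dissection. A mount missing more rim has a higher density and a lower total, even with flawless counting. Your smaller diabetic mounts could therefore conceal real cell death. A t-test is fine once you measure the same anatomical territory in every rat.

1. Put all masks on one scale, exclude the relief cuts, and mark the optic disc.
2. Give each tissue pixel a distance from the disc and an angle from the superior notch.
3. Close the cuts, which otherwise eat into the overlap because they fall in different places. Group pixels into thin rings, sort each ring by angle, and delete the empty pixels inside cuts. Write each ring as a centered row, with cell counts following their pixels. Leave holes and folds in position as missing data.
4. Stack all eighteen transformed masks at the disc. Keep only positions where every mount has tissue.
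5. Divide each retina's cells in this shared region by the region's area. Run your test on those values, one per rat.

As a check, take the union of the masks as a stand-in for an intact retina. Subtract each mount's area from the union's area and see whether the diabetic group is missing more. Look at the margins too, because smaller eyes or shrinkage also make smaller mounts.

Show the whole-mount densities next to the new ones. If an apparent diabetic excess fades in the shared region, unequal coverage is a likely explanation. There is little evidence on how large this bias usually is, so that comparison is your best guide. Your conclusion will not cover the excluded periphery.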